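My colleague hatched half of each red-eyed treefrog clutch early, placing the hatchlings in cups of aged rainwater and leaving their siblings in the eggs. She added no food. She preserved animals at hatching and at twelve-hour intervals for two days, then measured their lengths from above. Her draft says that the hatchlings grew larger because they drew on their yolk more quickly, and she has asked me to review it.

Turn the preserved animals over and inspect the guts of both groups before keeping that explanation. A cup of rainwater can offer microbes and debris that an embryo in its capsule cannot reach. Two days can be enough for unfed larvae to have full guts and feces while siblings out of water remain full of yolk. Even vanished yolk would not settle the matter, because rapid yolk use and ingestion can occur together.

Photograph every underside through a dissecting microscope and open any belly that hides its contents. Give separate scores for remaining yolk, foreign material and feces in the vent tube, using unhatched siblings of the same age for comparison. Then line up those scores against the lengths.

An advantage that precedes foreign material can be discussed in terms of yolk. If it only follows, or the guts are unreadable, the draft should report greater growth in water, with yolk use and incidental feeding both possible. It should not declare feeding the cause, since the evidence for ingestion is sparse and its contribution to growth is unmeasured.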